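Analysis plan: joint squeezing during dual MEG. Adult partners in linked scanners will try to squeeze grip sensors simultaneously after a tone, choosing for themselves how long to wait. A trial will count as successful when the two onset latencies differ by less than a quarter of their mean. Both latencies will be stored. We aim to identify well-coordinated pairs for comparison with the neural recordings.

Success alone will not establish coordination, because in keypress versions racing often wins and waiting enlarges the tolerance. Since laboratories' findings differ, we will examine pilot latencies and raw gaps for squeezing.

If racing is frequent and often succeeds, we will try a tolerance of (A1 + A2)/8 on the raw gap. For latency t in seconds, A is (exp(t) − 1)/2.5 below 1.6 and t otherwise. Participants will hear that speed makes success harder, without learning the formula. This remedy is not validated, so we will repeat the pilot before adopting it.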